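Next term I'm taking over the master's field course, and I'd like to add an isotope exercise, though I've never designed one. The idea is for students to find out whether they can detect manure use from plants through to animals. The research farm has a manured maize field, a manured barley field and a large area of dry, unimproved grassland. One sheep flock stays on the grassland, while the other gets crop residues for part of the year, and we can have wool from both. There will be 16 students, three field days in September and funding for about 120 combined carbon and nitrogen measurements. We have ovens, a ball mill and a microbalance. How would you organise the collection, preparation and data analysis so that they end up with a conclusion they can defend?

I'd have students test two things separately: whether manured plants have higher δ15N, and whether that reaches the wool. Dry grassland can be naturally high in δ15N, so an unmanured strip of each crop is the most valuable addition you could make. Get fertiliser and feeding records now, and save barley residues before harvest.

Use four teams of four. Allocate 30 measurements to plants (ten spaced samples per field, using the parts sheep eat), 48 to wool (eight sheep per flock, three segments each), ten to manure and other feeds, ten to unmanured crops, 12 to duplicates and ten to an advance pilot. Check whether standards cost extra. If the grassland has C4 herbs, collect its ten samples as five neighbouring C3 and C4 pairs. Wild C4 herbs can be higher in δ15N, mimicking manured maize in both isotopes, though this doesn't hold everywhere and the pairs will check it.

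Spend day one collecting, day two cleaning and drying, and day three milling and weighing. Dry plants at 60°C. Clip wool at the skin, degrease it in 2:1 chloroform and methanol in a fume hood, rinse and dry. It grows roughly a centimetre monthly, so choose segments from before, during and after residue feeding. Shearing may remove that period, so save staples then. Weigh about 1 mg of wool and 3 to 5 mg of plants, more for straw, confirming with the lab.

Schedule analysis for when results return. Students should compare within-sheep changes between flocks, expecting wool roughly 3 to 4‰ above dietary δ15N. Higher δ13C tracks maize and any wild C4 forage, but won't reveal barley. With unreplicated fields and flocks, they can defend a difference on this farm as consistent with manuring if it exceeds what wild forage would explain.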